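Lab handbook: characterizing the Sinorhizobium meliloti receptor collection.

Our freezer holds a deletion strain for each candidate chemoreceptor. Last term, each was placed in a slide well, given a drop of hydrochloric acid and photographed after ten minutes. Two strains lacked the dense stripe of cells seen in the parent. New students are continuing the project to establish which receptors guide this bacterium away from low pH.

1. Measure medium pH after mixing in that drop. Chamber-wide acidification may erase stripes in strains that navigate normally, which complementation, salt and buffer controls would miss.
2. Supply 25–100 mM HCl through a microinjection needle at roughly 0.4 picoliters per minute into 270 µl. This sustains a gradient without shifting background pH.
3. Record five seconds before insertion and 10–30 afterward, because escape takes seconds.
4. Compare the parent with single and multiple deletions, since receptors can substitute for one another. Credit those whose removal abolishes escape while sparing swimming.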